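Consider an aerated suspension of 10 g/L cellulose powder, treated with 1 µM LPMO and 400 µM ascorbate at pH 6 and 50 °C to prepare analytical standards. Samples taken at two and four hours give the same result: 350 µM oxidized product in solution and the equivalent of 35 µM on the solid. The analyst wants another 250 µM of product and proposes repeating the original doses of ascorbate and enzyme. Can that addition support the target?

Each cleavage creates one oxidized site and consumes about one ascorbate. Let A be the starting ascorbate, S the soluble product, B the bound product and W the ascorbate lost to side reactions. The remaining reductant is then

R ≈ A − S − B − W.

Because W cannot be negative, R is at most about A − S − B.

When (S + B)/A is well below one, a plateau can mean that the enzyme failed with reductant remaining. Enzyme alone is then worth testing, since extra ascorbate can lower the yield, probably through peroxide damage.

Here the ratio is 385/400, or 0.96, and R is at most about 15 µM. The ascorbate is effectively exhausted, so the analyst's proposal is appropriate.

A further 250 µM of product requires roughly 250 µM ascorbate plus losses. Adding 400 µM allows about 150 µM for those losses, and 1 µM fresh copper-loaded enzyme replaces any lost activity. Add both, incubate for about 20 hours, and measure again, correcting for dilution, to see whether the target was reached.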